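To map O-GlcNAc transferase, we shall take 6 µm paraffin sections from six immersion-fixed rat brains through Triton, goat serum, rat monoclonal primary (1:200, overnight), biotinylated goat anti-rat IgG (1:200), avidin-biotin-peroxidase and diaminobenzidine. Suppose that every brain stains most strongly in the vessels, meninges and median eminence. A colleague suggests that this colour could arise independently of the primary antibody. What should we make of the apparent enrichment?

If this map proved wrong despite agreement across six brains, the cause would have to be something that every brain shares. The secondary antibody is the obvious candidate, because goat anti-rat IgG cannot distinguish the rat monoclonal from the animal's own IgG. Immersion fixation leaves plasma in the vessels, and circulating IgG also reaches the meninges and the median eminence, whose fenestrated capillaries lack a blood-brain barrier. These are exactly the sites that stain. Plasma contains milligrams of IgG per millilitre, so even a small fraction surviving paraffin processing could dominate the signal. Goat serum reduces nonspecific sticking but cannot prevent this specific binding.

Endogenous peroxidase activity is a second plausible contributor. No quench is listed, and haemoglobin in retained red cells oxidises diaminobenzidine. That could darken vessel contents considerably, although it explains diffuse staining of the median eminence less well. Endogenous biotin is a smaller concern in paraffin sections without antigen retrieval, and it would tend to give granular cytoplasmic staining unrelated to the barrier.

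The pattern also fits the target poorly. O-GlcNAc transferase is a nuclear and cytoplasmic enzyme abundant in neurons, so genuine staining should be prominent in neuronal cell bodies, including those of the hippocampus and cerebellum.

The colleague is very probably right, and the enrichment most likely maps endogenous rat IgG, with some red cell peroxidase activity. Adjacent sections processed without primary should reproduce it. Omitting the secondary as well should remove the IgG component, leaving any peroxidase or biotin signal. To map the enzyme, use a validated rabbit primary with a secondary adsorbed against rat IgG, or a directly labelled version of the monoclonal, and add a peroxide quench. Perfusion would clear the vessels but would leave IgG already in the median eminence and meninges.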